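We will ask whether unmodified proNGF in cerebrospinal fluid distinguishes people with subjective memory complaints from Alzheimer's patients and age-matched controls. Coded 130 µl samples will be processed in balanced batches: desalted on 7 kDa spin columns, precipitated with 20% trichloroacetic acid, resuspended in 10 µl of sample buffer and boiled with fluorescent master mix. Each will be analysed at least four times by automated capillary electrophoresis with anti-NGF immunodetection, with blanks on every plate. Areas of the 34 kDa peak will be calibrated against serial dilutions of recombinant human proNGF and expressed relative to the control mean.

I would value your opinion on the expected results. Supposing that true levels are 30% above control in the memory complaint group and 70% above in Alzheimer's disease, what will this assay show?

Let's follow the protein through the tube. Going from 130 µl to 10 µl gives a nominal 13-fold concentration, and we will get less, because the column retains some protein and acid pellets redissolve imperfectly. But we divide by the control mean. If recovery is 60% throughout, our groups become 0.60, 0.78 and 1.02, which still normalize to 1.0, 1.3 and 1.7.

To erase the differences, recovery would have to be about 23% lower in the memory complaint group and 41% lower in Alzheimer's disease than in controls. That is unlikely. Trace proNGF comes down with the bulk protein, roughly 20 to 60 µg per sample and largely albumin, and that carrier is broadly similar across these groups. Brief, cold acid treatment mainly denatures proteins, which matters little when we then boil them for a size-based immunoassay. Balanced batches should turn variable pellet handling into scatter.

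We should also ask whether the response stays proportional. Our concentrate contains a few mg/ml of protein, which is a heavy capillary load and could reduce capture relative to clean recombinant standard. Again, similar samples should suffer similar suppression, and albumin runs well away from 34 kDa. The standard curve handles detector curvature, provided our peaks fall within its range, and a 1.7-fold span is modest. A spiked and diluted CSF pool would measure recovery and matrix effects if we wanted absolute concentrations.

So we expect the 34 kDa results to be about 1.0 in controls, 1.3 in people with memory complaints and 1.7 in Alzheimer's disease. Absolute concentrations calculated using the nominal 13-fold factor will probably be too low, but the ratios should hold. How well the assay classifies individuals will depend on the spread within groups, with overlap likely for the intermediate group.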